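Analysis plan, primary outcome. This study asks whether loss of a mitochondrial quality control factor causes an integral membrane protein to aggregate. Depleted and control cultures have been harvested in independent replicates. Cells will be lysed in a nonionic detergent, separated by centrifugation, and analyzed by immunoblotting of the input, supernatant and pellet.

Every lysate will be divided, with one portion sonicated in detergent before both are spun identically. This is necessary because gentle extraction alone can pellet readily dispersible membrane protein and overstate aggregation. We will calculate pellet/(pellet + supernatant) for each portion. Aggregation will be considered supported only if the excess over control cultures persists after sonication. If the excess disappears while a known aggregating matrix protein stays pelleted, we will describe the target as detergent-insoluble but sonication-sensitive, without inferring native folding. Samples lacking a sonicated partner can establish only reduced extractability.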